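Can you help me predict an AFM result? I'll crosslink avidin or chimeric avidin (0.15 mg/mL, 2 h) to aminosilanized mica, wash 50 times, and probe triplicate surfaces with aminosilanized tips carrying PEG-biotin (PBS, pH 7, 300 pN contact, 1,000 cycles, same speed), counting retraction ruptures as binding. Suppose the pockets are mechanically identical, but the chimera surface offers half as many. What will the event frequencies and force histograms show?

Pocket number governs how often a bond forms, whereas pocket mechanics and loading rate govern the force at which it breaks. Halving the available pockets should therefore halve the mean number of bonds per contact without moving the single-bond force peak.

Saturation could obscure this if nearly every contact formed several bonds. A sharp tip with few tethered biotins and brief contacts usually binds in only a minority of cycles, so the distortion should be modest. For independent encounters, a 20% event frequency would fall to about 11%, whereas 80% would fall only to about 55%.

Counting every rupture also admits nonspecific adhesion, which would hide the difference if it rivalled specific binding. Gentle contact, PBS and the lack of charge attraction between an aminated tip and basic avidin make that unlikely to dominate. Checking for PEG stretching and blocking with free biotin would measure this background.

With comparable tips, expect the chimera to give roughly half as many events, or slightly more than half. Both histograms should peak at the same force and nearly overlap after normalization, with avidin perhaps showing a slightly larger high-force tail from double ruptures.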